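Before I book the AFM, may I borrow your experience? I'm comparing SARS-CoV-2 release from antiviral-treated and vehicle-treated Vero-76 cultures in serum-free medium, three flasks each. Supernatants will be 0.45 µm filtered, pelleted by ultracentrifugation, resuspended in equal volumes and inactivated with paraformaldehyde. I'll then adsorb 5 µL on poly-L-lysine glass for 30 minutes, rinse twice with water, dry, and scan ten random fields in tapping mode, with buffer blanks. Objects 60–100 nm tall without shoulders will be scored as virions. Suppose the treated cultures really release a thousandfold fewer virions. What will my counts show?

I'll start with how many particles reach the glass. Roughly 10⁸–10⁹ virions/mL, concentrated a hundredfold, gives 10¹⁰–10¹¹/mL before losses. Diffusing at about 4 µm²/s, they are collected from a layer roughly 100 µm deep in 30 minutes. That gives at most 1–10 per µm², or 250–2,500 across ten 5 × 5 µm fields. A thousandfold reduction leaves about 0–3 virions in all ten fields together.

Could the surface saturate? A jammed layer holds roughly 70 per µm², so I'd expect that only with much richer preparations, although co-pelleted protein could occupy binding sites sooner.

My bigger worry is what else passes the height test. Vero cells shed vesicles even without serum, plausibly 10⁸–10⁹/mL, comparable to the untreated virus. These and small debris pass the filter, pellet and get fixed alongside virions. Many vesicles flatten below 60 nm on drying, and rejecting shoulders removes some clumps, but fixed, protein-rich particles can stay tall. Virions also shrink, so the window will lose some real ones.

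How much background would matter? Just 0.1% of the vehicle virion count halves the apparent effect. If vesicles are about as numerous as untreated virions and only 1–10% pass, I get around 10–100 false counts per thousand vehicle virions, against one real virion after treatment. The antiviral needn't reduce that shedding, and buffer blanks cannot reveal it.

So I expect your treated counts to be lower, but by very roughly ten- to a hundredfold, levelling off at a background of mostly nonviral objects. Before booking the full run, I'd process uninfected cultures, with and without drug, identically, and dilute vehicle virus into that material to find the counting floor. I'd measure the reduction by plaque assay or RT-qPCR on aliquots taken before fixation, and use AFM for morphology, with anti-spike immunogold if you need particle identity.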